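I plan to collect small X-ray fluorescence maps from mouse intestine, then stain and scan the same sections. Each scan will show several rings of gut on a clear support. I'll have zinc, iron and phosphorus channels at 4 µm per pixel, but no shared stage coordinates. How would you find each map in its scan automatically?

You'll need to score thousands of windows whose contents vary widely, so ask what else could raise the score. Any such ingredient gives its owners an unearned lead. Yeast geneticists face this when they infer a delay in division from volume gained, since faster-growing cells gain more in the same time.

The natural choice for you is mutual information (MI) between clustered images, and the extra ingredient is bare support. MI rewards predictable pairings, even of tissue with nothing. That draws infrared maps toward background-rich sites, even with background as its own class. Your maps may similarly drift toward lumens, putting zinc in the wrong layer, though this needs testing.

I would try restricted mutual information. Label background in both images, from raw counts and near-white pixels, then cluster the foreground at matched pixel size. Maximize MI + m·log(1−α) + b·log(1 + αm/b), where m is the proportion that is background in only one image and b in both. Omit the last term if b = 0, and start with α = 0.25. This softly penalizes tissue–background overlap while letting tissue classes pair freely. Before automating, check that it recovers a few maps you can place by landmarks.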